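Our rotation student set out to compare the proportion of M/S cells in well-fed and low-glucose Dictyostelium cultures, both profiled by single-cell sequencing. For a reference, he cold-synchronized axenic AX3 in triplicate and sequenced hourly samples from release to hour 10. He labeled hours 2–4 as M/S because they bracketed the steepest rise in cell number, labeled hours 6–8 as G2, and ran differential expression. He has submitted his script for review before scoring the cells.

The sample labels need changing, because they are likely to make growing G2 cells score as M/S. Growth transcripts are already peaking at hour 3. The M/S markers of unperturbed cells tend to peak at hours 5–7, before the second division, and so fall largely in his reference. The first division is better synchronized, but few of those markers rise ahead of it. Cold-shock distortion is a plausible, untested explanation.

He should rebuild the analysis as follows.

1. Provisionally relabel hours 5–7 as M/S and hour 3 as G2, and remove hours 0–2 from the contrast. This change matters most.

2. For each adequately detected gene, divide its normalized expression at each hour by its total over all hours and multiply by 100. Retain it if its maximum is more than 1.5 median absolute deviations above its median, and bin it by peak hour.

3. Cluster the well-fed single cells without using the time course. Take markers with AUC above 0.8, and look for a cytokinesis cluster and a cluster rich in translation and oxidative phosphorylation.

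4. Run a hypergeometric test for every marker set and hourly bin, with genes measured in both datasets as background. Let the overlaps decide the final windows, since the suggested hours rest on little evidence. Annotation alone would mislead him, as hour 1 also looks mitotic.

5. Select genes that peak in the M/S window and are significantly higher there than in the reference.

6. Confirm that the set rises before the second division, declines afterward, and is not mainly ribosomal. Then score cells by its average scaled expression.

This classifier has not been benchmarked, and agreement with his own clusters is circular, so a PCNA reporter is the better check. Roughly a third of cells may score highly, probably because late G2 is included. Glucose-deprived cells can score highly while apparently stalled, so he should not equate their scores with active division.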